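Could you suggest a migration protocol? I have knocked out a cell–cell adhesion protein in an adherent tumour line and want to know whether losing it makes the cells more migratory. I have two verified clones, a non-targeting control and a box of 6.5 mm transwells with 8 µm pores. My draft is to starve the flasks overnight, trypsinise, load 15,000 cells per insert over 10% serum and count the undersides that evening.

Move the starvation onto the insert and seed more cells. Trypsinisation breaks the junctions your protein works in, and sparse cells have few neighbours to rejoin. Under your draft, controls could cross as freely as knockouts even if the protein normally restrains them.

Wash off the serum and seed about 40,000 cells per insert in 100–200 µL of medium without serum, insulin or IGF1. Put 600 µL of the same medium underneath and wait 12 hours. Then gently move each insert over 10% serum, keeping the top serum-free. Fix after about 6 hours, or 10–24 for a slow line, and divide each clone's count by that experiment's control count.

Fix spare inserts at transfer to count early crossing and to stain for α-catenin. Controls should be healthy, with staining at their shared borders. Without that, a negative result cannot be trusted.

Support for this approach comes from NECTIN1 in melanoma, so check your system by including sparse and freshly seeded cells of both genotypes, equally starved. If contacts restrain migration, those controls should approach the knockouts.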